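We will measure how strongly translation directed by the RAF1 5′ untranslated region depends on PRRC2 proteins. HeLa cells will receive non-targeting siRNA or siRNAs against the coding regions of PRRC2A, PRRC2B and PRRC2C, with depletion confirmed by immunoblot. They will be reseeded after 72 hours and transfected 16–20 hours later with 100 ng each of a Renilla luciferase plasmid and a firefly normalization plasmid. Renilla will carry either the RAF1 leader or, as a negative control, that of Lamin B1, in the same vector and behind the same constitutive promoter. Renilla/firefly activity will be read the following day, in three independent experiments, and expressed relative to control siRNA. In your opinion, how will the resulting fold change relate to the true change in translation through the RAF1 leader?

Your signal begins with plasmid uptake and transcription. Depleted cells may take up less DNA or transcribe it differently, but cotransfected firefly corrects for delivery, and the Lamin B1 reporter reveals any effect on the shared Renilla promoter. Because the plasmids arrive after depletion, there is no older pool of luciferase to dilute the response.

Next, the transcript can be exported and translated, or degraded. If knockdown lowered its abundance, you could mistake that for reduced translation. However, both Renilla transcripts share their coding sequence and 3′ end, so a misleading change would have to be specific to the RAF1 leader. Greater upstream open reading frame use could provoke some decay, but mimicking a twofold translational effect would require losing half of that mRNA selectively. Nothing here suggests so large a loss, and any such decay would more likely modestly amplify a real translational change.

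Ribosomes then either reach the Renilla start codon or are diverted within the leader, which is what you want to measure. Both constructs yield the same enzyme, so folding, turnover and recovery in the lysate should match. Any general fall in translation also affects firefly and largely cancels.

I would expect your fold change to track the true leader-specific change in direction and approximate size, at the depletion you achieve. Lamin B1 should stay near 1, and if it shifts, divide the RAF1 fold change by it. Reporter RT-qPCR on DNase-treated RNA would be a useful confirmation, but the design stands as it is.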